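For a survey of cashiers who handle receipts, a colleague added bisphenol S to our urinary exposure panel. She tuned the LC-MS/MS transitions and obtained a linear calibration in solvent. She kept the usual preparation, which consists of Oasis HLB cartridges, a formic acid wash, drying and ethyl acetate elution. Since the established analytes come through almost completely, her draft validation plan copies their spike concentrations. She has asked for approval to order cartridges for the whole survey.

Hold the order until bisphenol S has been tested on two sorbents. After an acidic wash, ethyl acetate may recover only a small fraction of certain phenols from HLB. Good results for the established analytes offer no protection against this.

She should extract one urine pool on both HLB and Bond Elut Plexa, including every analyte. Each sorbent needs blanks, triplicates spiked before extraction and triplicates spiked after it. Dividing the first spiked set's mean area by the second's and multiplying by 100 gives percent recovery. Urine often contains bisphenol S already, in which case she should spike a labeled analog.

Plexa is likely to do better for this compound, although polar neutrals can fare much worse on it. If neither cartridge suits everything, she should favor the analytes needing the most sensitivity and give poorly recovered ones their own labeled standards. A methanolic eluent on HLB is also worth testing, as the sparse evidence concerns only ethyl acetate.

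Spike concentrations come last. Raising them would improve the QC peaks while leaving the cashiers' exposure just as hard to detect.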